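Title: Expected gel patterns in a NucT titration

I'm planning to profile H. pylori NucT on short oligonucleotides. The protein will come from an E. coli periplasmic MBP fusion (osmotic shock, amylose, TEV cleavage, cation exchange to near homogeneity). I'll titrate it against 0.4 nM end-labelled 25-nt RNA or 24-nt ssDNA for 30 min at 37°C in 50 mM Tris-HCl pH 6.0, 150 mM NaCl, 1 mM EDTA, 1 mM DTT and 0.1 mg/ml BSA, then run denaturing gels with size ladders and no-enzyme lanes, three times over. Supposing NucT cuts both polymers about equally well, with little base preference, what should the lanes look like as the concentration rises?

Let's start with the label. We see only fragments that keep the labelled end, so one cut per molecule at a random position gives a ladder, and further cuts move the signal down it.

Now, could anything else cut our RNA? Osmotic shock also releases E. coli RNase I, which needs no metal and has little base preference, so EDTA wouldn't stop it and the no-enzyme lanes wouldn't reveal it. To change the picture, though, enough must survive amylose washing and cation exchange to rival NucT at the same dilution. That is a real concern for a feeble RNase activity seen only at high protein concentrations, but much less likely when NucT cuts RNA as readily as DNA. A catalytic histidine mutant purified alongside would confirm the attribution.

What about the dull ingredients? BSA can carry RNase, but the no-enzyme lanes would show that, and its coating of the tubes helps us keep dilute enzyme and substrate in solution. EDTA is harmless because NucT is a metal-independent, phospholipase D family nuclease. Tris barely buffers at pH 6.0, so the enzyme's storage buffer could shift the pH. If we keep that addition small and constant, both substrates see the same conditions throughout.

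So we should expect two similar titrations. The no-enzyme and lowest-concentration lanes will show essentially one full-length band. As NucT rises, that band will fade and a fairly even ladder will appear at single-nucleotide spacing, perhaps weaker for cuts near the ends. Higher concentrations will recut the longer fragments, leaving short labelled products near the bottom of the gel. RNA and ssDNA should lose half their full-length signal at about the same enzyme concentration, although their bands needn't line up exactly, since backbone and end chemistry affect mobility.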